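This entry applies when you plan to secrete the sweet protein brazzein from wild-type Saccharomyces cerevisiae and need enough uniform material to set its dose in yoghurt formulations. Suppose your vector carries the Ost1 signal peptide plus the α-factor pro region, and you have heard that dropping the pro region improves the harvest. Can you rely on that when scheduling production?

1. Make the direct Ost1 fusion a candidate. Keeping the pro region lowers superfolder GFP secretion in this host, and Ost1 provides ER entry anyway. Brazzein could behave otherwise.
2. Compare it with the hybrid and the complete α-factor leader in copy-matched clones, because winners differ across labs and proteins.
3. Immunoblot medium and cells, and check the N-terminus by mass spectrometry, since total yield can hide faulty processing.
4. If yield is poor and imaging shows vacuolar product, try removing Vps10 domain 1, which reduces that loss for GFP.
5. Schedule production with whichever strain secretes the most correctly processed brazzein.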